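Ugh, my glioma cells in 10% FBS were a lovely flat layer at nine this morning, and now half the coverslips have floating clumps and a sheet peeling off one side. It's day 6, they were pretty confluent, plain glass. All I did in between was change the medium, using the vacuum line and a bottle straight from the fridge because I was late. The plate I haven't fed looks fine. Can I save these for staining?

Yes, you can probably save whatever is still attached, and the unfed plate is your best material. Cold medium and vacuum suction most likely lifted a confluent sheet that had little grip on plain glass.

1. If day 6 is an acceptable endpoint, fix the damaged coverslips now, as peeling tends to spread. The floating clumps won't give you a comparable layer again.
2. Remove medium by hand, leaving a thin film. Skip the rinse and run room temperature 4% PFA down the wall, then leave it for 15 minutes. For very loose sheets, add an equal volume of 8% PFA directly to the medium instead.
3. Wash gently three times with PBS, without shaking, and store in PBS at 4°C.
4. Image flat areas away from the peeled edge, because folds trap antibody. Use the unfed plate for quantification, since detachment may have removed particular cells.

I'd fix the unfed plate today too. If it has to go longer, change half the medium with a pipette, warmed to 37°C, and only compare coverslips fixed on the same day.

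Next time, seed about half as many cells and coat the glass with poly-D-lysine at 50 µg/mL, followed by laminin at 10 µg/mL. When you're running late, feeding a few hours later is safer than feeding cold.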